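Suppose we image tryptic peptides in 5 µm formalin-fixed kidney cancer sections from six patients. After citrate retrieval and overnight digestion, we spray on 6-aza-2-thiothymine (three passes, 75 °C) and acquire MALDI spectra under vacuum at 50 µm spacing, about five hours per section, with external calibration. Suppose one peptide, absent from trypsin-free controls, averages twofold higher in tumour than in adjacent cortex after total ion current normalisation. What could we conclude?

The peptide begins as part of a cross-linked protein. Hot citrate loosens that network, trypsin releases the peptide overnight, and its absence without trypsin supports its being a digestion product. While the section is damp, during digestion and briefly during spraying, it can diffuse. Movement over tens of micrometres would blur a boundary but scarcely change averages over broad regions of tumour and cortex. The warm spray dries quickly, leaving it embedded in matrix crystals.

It then waits under vacuum for anything from minutes to five hours. The dry peptide is effectively involatile, but it needs its matrix to ionise, so sublimation could weaken later pixels and mimic a regional difference. To explain this result, the loss would have to halve the peptide's share of the total ion current between regions, with cortex generally scanned last. That is unlikely. 6-Aza-2-thiothymine is a polar, strongly hydrogen-bonded solid that should persist over such a run, unlike volatile matrices such as dihydroxyacetophenone. The 75 °C applies only to spraying, and normalisation would offset much of any modest general decline. The peptide should therefore meet the laser in much the same state early or late.

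At that moment it competes for charge with its neighbours, which differ between tumour and cortex, as may the ease of its earlier release. These effects can shift the ratio, so twofold in signal need not mean exactly twofold in protein. Nothing described, however, suggests that they account for the whole difference.

The reasonable conclusion is that this tryptic peptide is relatively enriched in tumour in these specimens, with about twice the normalised signal, probably reflecting a greater relative abundance of its parent protein. It is a candidate tumour-associated marker. Naming the protein requires MS/MS, since an externally calibrated mass alone is insufficient, and immunostaining could then confirm its distribution.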